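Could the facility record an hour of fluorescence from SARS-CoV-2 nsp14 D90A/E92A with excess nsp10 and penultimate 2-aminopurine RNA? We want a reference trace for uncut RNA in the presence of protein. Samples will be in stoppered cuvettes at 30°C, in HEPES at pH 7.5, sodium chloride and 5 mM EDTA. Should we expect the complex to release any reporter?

The stoppers take care of evaporation over the hour. You are also using a mutant enzyme as a no-reaction reference, which can mislead because slight remaining activity builds up during long reads. Labs differ over this particular mutant: with nsp10 it can give a lag and slow rise in 2-aminopurine fluorescence, yet show nothing by FRET or gel. Anyone using it in magnesium buffer should therefore check the subunits singly and together.

However, any such cleavage requires divalent metal at the active site. Your buffer supplies none, and the EDTA will sequester traces, so even wild type would be unable to cut. Expect no reporter release by the complex. Send the samples as described, and we will record the usual one-hour trace.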